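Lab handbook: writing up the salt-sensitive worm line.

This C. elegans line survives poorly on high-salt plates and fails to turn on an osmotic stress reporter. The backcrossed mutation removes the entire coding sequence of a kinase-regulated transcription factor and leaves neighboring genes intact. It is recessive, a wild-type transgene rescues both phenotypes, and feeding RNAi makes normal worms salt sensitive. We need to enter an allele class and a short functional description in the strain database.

Record the allele as a null, and describe the gene as required for reporter induction and normal survival on high salt.

1. Give the deletion boundaries as the basis for the class. Recessiveness, rescue and similar survival after RNAi can mislead when a missense allele makes a protein stuck in its repressing state. This line has no coding sequence left, so it cannot make such a protein.

2. Cite the rescue, because it ties the phenotypes to this gene and argues against a background mutation.

3. Cite the RNAi result as independent support that having less of the factor causes salt sensitivity.

4. Proceed without knocking down the gene in the mutant. That test asks whether removing an altered product reverses the defect, and here there is nothing to remove.

5. List the salt conditions used, since the functional description applies to them. Failed induction in a null supports a positive role during salt stress. The entry needs no claim about what the factor does when its kinase is inactive.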